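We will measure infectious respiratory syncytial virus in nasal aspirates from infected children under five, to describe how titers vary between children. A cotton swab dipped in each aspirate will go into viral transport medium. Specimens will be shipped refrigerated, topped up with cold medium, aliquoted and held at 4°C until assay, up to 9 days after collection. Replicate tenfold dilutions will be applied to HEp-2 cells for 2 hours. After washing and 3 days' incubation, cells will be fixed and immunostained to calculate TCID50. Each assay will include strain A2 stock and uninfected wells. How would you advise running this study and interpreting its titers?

An RSV particle leaves the child wrapped in a fragile envelope, carrying fusion proteins that work only while they remain in their metastable prefusion form. It first meets cotton, where it may stay trapped with mucus, and is then diluted by transport medium and the top-up. Unmeasured uptake and dilution could shift titers severalfold, enough to blur similar children, though probably not the extremes.

Then it waits, with no cells in which to replace its losses. Hour by hour, some fusion proteins trigger irreversibly, envelopes deteriorate and particles aggregate with mucus or antibody. Cold and protein-containing medium slow this without stopping it. A day is probably tolerable, but even a rough loss of 0.1 to 0.3 log per day amounts to about one to three logs by day nine. That rivals the differences being sought between children. Decay can also differ between strains and secretions, so no single correction will recover the starting titers.

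On reaching HEp-2 cells, only a particle still able to enter and make antigen is counted. Two children shedding equally could therefore appear tenfold or more apart because one specimen waited a week longer. The A2 stock has not made this journey, so it will validate the cells and staining without revealing the loss.

As planned, the titers will describe infectivity surviving storage, underestimating shedding unevenly and turning some weak positives negative. A measured aspirate volume should instead go into a fixed volume of stabilizing medium and be inoculated ideally within 24 hours. Failing that, aliquots should be snap-frozen in sucrose-containing medium, held at −80°C and thawed once, with recovery checked against fresh material. Several split clinical specimens titrated on days 0, 1, 3, 6 and 9 would establish an acceptable delay. Titers from longer-held specimens should be reported as lower bounds with their storage times, and should not be used to rank children.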